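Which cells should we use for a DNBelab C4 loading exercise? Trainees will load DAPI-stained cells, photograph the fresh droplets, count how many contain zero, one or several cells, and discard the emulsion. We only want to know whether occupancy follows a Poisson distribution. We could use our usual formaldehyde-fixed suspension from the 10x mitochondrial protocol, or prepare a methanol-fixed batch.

Carrying a fixative across platforms does give me pause, because modified DNA may amplify poorly in unfamiliar chemistry. For C4 sequencing, formaldehyde gives a much smaller mitochondrial share than cold methanol, possibly because its crosslinks impede the polymerase.

For that to distort an answer, though, the measurement has to depend on the library. Your cells will be crosslinked and might well make a poor one, but your result comes from photographs taken before any amplification. A cell counts as one occupant however well its DNA could be copied. Use your usual suspension and run the exercise as planned.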